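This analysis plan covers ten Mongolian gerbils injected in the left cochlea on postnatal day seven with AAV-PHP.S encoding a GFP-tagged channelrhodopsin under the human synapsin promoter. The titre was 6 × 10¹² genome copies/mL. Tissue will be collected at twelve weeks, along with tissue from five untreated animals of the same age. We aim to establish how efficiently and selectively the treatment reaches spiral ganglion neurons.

Expression in inner hair cells (IHCs) and in neurons will be joint primary outcomes. Despite the neuronal promoter, we expect most IHCs to be labelled. Thin mid-modiolar sections could miss this because they contain only a few IHCs per turn.

1. We will fix both cochleae in 3.7% formaldehyde for one hour, followed by seven days in 0.12 M EDTA.
2. We will prepare 220 µm vibratome sections perpendicular to the modiolus, at 0.02 mm/s and 0.6 mm amplitude. This orientation matters most, since it displays a stretch of IHCs with the neurons innervating them. One such section will represent each turn.
3. After two hours in 16% goat serum with 0.6% Triton, sections will spend 72 hours at 4°C in chicken anti-GFP (1:500), guinea pig anti-parvalbumin (1:200, neurons) and rabbit anti-calretinin (1:500, IHCs). Location will distinguish IHCs from calretinin-positive neurons.
4. Secondary incubation will last 48 hours, followed by clearing and mounting in FOCM.
5. Confocal stacks will span 30 µm at 40×, in 1 µm steps for neurons and 3 µm steps for IHCs.
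6. We will count total and GFP-positive cells, per ganglion volume for neurons and per 100 µm of row for IHCs. The IHC cutoff will be the mean of non-neural background plus two standard deviations.
7. From these densities, we will calculate survival (total/control), transduction among survivors (positive/total) and yield (positive/control). Injection can cost half the neurons or more, making percentages alone misleading. Untreated animals will supply control values because right ears may also be transduced.

If IHCs express the opsin, follow-up work will compare optical thresholds, amplitudes and latencies with and without kanamycin ablation of IHCs.

Our expectations rest on limited evidence at one titre. Conclusions will apply only to this vector, and will exclude outer hair cells and glia, which require further markers.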